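A biochemist would reasonably suppose that whatever a fixative fails to crosslink will be lost. Glutaraldehyde reacts poorly with duplex DNA, for example. Nevertheless, short DNA remains with mildly fixed p53 protein through cold detergent electrophoresis, whether by bonding or entrapment. A reagent's known targets therefore do not set the limits of what it preserves.

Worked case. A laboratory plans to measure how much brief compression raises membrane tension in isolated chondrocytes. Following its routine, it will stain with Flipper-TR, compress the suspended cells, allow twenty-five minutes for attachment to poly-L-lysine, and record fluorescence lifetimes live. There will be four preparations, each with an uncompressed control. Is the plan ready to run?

The routine tolerates a long pause to avoid a treatment presumed useless. Paraformaldehyde leaves most lipids mobile, much as glutaraldehyde largely spares DNA, and so appears unable to hold a record of lipid packing. Meanwhile the living chondrocytes may recover, and their response would be underestimated or missed. The gel case suggests testing that presumption, without implying a common mechanism.

Flipper-TR lifetime differences can survive fixation when cells are stained alive and fixed while perturbed. Crosslinked proteins may maintain the packing, but this is untested, and the evidence comes from a single cancer line. The plan therefore needs a pilot. Stain chondrocytes with 1 µM probe for 40 minutes at 37 °C and divide them between full- and half-strength PBS. While the latter are swollen, fix both in 4% paraformaldehyde for 15 minutes, keeping each buffer's strength unchanged. If the swollen cells read higher, fix experimental aliquots identically before compression, immediately afterwards and after ten minutes, and let them attach only once fixed.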